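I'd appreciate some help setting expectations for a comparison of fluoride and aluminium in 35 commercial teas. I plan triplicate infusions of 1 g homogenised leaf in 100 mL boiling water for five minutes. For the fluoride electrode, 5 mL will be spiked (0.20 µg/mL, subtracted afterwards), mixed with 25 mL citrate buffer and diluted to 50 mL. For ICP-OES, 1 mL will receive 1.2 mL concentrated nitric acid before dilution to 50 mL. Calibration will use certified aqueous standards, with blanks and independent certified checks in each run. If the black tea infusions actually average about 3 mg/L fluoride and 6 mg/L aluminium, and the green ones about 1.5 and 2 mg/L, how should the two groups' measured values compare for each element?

Let's follow a fluoride ion out of the leaf. As the infusion cools, it may well be bound to aluminium, where the electrode cannot see it. Black tea has more aluminium, so could that erase the difference? We would need about half its fluoride to stay hidden. But after tenfold dilution, aluminium is only about 22 micromolar and meets a vast excess of citrate, which captures it and frees the fluoride over minutes. With the usual buffer pH and a settled reading, we expect little loss. The samples contribute 0.30 and 0.15 mg/L before the spike, both within electrode range.

Now we follow aluminium. Could it precipitate or stick to the vessel while waiting? Organic ligands and fluoride keep it largely dissolved in mildly acidic tea, and nitric acid then holds it there until the plasma destroys its complexes. Fiftyfold dilution leaves little matrix and gives 120 and 40 µg/L, comfortably above typical detection limits of a few µg/L.

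We should therefore measure close to the true values: about 3 versus 1.5 mg/L fluoride and 6 versus 2 mg/L aluminium, making the black teas roughly twice as high in fluoride and three times as high in aluminium.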